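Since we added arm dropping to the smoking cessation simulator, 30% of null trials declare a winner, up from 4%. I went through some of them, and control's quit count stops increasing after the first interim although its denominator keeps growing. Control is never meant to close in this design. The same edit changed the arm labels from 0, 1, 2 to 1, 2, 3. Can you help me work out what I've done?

My best bet is that the interim code still assumes control is arm 0. Control, now arm 1, falls out of the set that gets outcomes but keeps accumulating patients, so its apparent quit rate sinks and useless treatments win.

There are three likely versions, in this order:

- The active list is rebuilt as 0 plus the surviving treatments, or the protection against dropping still tests for 0. Use one named control ID everywhere, and drive allocation and outcomes from the same list.
- Labels are being used as positions, so after the interim control reads the wrong probability or writes to the wrong counter. Look up by ID and keep arrays full length, with an active flag. In R, indexing by 0 silently returns nothing.
- New control outcomes are missing, and the sum skips them while the denominator counts them. Fix the lookup producing the missing values.

Replay one bad seed with every true quit probability set to 1, so quits must equal evaluated patients. Just after the first interim, print the active list and new control outcomes. An absent control suggests the first cause, misplaced quits the second, and missing values the third.

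If it's still unclear, restore the old labels and reapply the two changes separately. Once fixed, assert that control stays active and rerun the null. Dropping can legitimately shift it from 4%, so recalibrate only then.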